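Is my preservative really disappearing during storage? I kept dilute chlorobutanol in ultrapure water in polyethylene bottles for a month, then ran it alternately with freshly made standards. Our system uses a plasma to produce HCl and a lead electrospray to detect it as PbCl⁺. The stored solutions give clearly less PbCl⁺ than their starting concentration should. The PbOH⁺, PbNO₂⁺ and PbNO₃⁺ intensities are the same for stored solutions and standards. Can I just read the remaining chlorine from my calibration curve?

A smaller PbCl⁺ signal arises either because less HCl reaches the lead ions or because those ions have become fewer or less reactive. Your observations point to less HCl, so yes, use the curve.

Interpretation gets harder when a sample supplies enough of another acid to consume the reagents. With phosphate, for example, the usual lead ions give way to PbH₂PO₄⁺. That ion probably retains some ability to ionize HCl, so correcting in proportion to the lost reagents overshoots. You would then have to measure the chlorine response in that matrix. Your solutions are in pure water and your reagent intensities are unchanged, so you have no depletion to interpret or correct.

Subtract the water blank, which accounts for chloride in the lead electrolyte, and divide by the slope of your blank-subtracted calibration. Divide that concentration by the starting chlorine concentration to get the fraction remaining, and give the spread of your replicates. Loss is plausible, since chlorobutanol is volatile and passes into polyethylene. Report it as total chlorine, because any dissolved chlorinated breakdown products also contribute.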